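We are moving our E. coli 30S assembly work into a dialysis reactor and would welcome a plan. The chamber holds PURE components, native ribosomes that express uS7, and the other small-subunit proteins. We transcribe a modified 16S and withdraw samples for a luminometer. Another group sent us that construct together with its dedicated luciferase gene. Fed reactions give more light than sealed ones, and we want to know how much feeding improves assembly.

Luciferase gives the same light whichever ribosome made it. Feeding could simply keep native ribosomes working longer, so your comparison reflects new subunits only if native ones ignore the reporter's Shine–Dalgarno (SD) sequence. Findings conflict on this: published orthogonal sites may be silent or give around 10% of normal expression. Check yours in the reactor.

1. Run your reporter and a normal-SD version with native and engineered subunits separately, alongside a blank without 16S.

2. Divide native output on your reporter by native output on the normal version to get leak. Divide engineered by native output on your reporter to get discrimination.

3. If leak exceeds background, consider using the complement of the standard strong SD, with a complemented anti-SD in the 16S. Maintain antiparallel pairing and start-codon spacing, add purified bS1 and repeat the test. Leak can drop to background, roughly 2%, with better discrimination.

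4. Leave uS7 on a normal SD. It does not matter that new subunits can translate it too.

Compare fed and sealed reactions once both give background without the 16S template.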